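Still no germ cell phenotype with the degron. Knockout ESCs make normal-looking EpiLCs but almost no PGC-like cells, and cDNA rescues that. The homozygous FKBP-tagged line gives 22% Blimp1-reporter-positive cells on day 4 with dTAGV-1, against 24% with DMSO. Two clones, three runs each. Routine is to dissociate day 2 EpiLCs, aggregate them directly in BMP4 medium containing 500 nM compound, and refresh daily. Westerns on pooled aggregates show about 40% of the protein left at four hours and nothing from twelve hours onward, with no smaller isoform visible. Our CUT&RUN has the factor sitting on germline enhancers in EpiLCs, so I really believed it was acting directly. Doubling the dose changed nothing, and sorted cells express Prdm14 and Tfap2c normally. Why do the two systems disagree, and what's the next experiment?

Most likely you're degrading the protein after it has done its job. The knockout lacks it throughout, whereas your degron cells have it during EpiLC formation and the first hours of BMP4 signaling. Even a fast degrader can miss an early fate decision when added with the cue, so deplete beforehand. Your CUT&RUN fits a factor that primes germline enhancers and is then dispensable, so it could still be acting directly. Doubling the dose wouldn't fix that timing.

I'd run a timing series at 500 nM in both clones, alongside DMSO and the knockout:

1. Treat continuously from ESCs, starting two days before EpiLC induction. This is the key test of whether the degron can reproduce the knockout.
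2. Treat from the start of EpiLC induction onward, which spares any ESC function.
3. Treat from 12 hours before aggregation onward, so the protein is gone when BMP4 arrives.
4. Treat during the EpiLC stage only, then wash out.
5. Treat from aggregation, as you do now.

If condition 3 loses PGC-like cells, the requirement lies in late EpiLCs or the first hours of induction. If only 1, 2 and 4 do, it probably lies earlier in establishing competence, though chromatin changes may also lag protein loss. An effect in 1 alone points to ESCs. Blot at aggregation and after washout, because recovery from dTAGV-1 can be slow, and condition 4 only separates priming from induction if the protein returns promptly. Include untagged cells with continuous compound to control for toxicity, and count positive cells per aggregate as well as percentages.

Once a start time reproduces the knockout, hold it fixed and, if recovery is quick enough, wash out on successive days to find how long the protein must be absent.

If continuous treatment does nothing, the next suspect is a small functional pool below western detection. Check the chromatin fraction against a dilution series, or run CUT&RUN after treatment. If that is clean, consider a slower consequence of chronic loss, and test it with several passages in dTAGV-1 or an inducible knockout.

Save EpiLCs from the timing series for ATAC-seq or H3K27ac CUT&RUN. Loss of signal at bound enhancers after brief depletion would be good support for direct action.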